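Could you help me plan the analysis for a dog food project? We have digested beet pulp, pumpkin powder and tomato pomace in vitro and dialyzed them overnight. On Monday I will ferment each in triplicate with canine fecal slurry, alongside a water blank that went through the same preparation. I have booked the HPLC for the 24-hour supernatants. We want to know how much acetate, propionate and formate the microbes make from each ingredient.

Book a second set of injections for samples drawn from every bottle immediately after inoculation, blanks included. Acids from an ingredient or its digestion can survive dialysis, and the water blank cannot account for them. Formate could start high in a pomace bottle, fall all day and still finish above the blank.

Spin these starting samples promptly and freeze the supernatants. Compare each ingredient with the blank, acid by acid, and never let one ingredient's baseline stand in for another's.

For each bottle, calculate ΔC = C(24 h) − C(0). The ingredient's effect is its mean ΔC minus the blank's mean ΔC. Report that value with its uncertainty and the starting concentrations. It represents production minus consumption, so also sample at about 5, 10 and 16 hours to catch an early formate peak.

Evidence on how much acid survives dialysis is limited, so assay your uninoculated digests too. Digest concentration times its volume fraction in the bottle, plus what the medium and slurry contribute, should match your starting reading.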